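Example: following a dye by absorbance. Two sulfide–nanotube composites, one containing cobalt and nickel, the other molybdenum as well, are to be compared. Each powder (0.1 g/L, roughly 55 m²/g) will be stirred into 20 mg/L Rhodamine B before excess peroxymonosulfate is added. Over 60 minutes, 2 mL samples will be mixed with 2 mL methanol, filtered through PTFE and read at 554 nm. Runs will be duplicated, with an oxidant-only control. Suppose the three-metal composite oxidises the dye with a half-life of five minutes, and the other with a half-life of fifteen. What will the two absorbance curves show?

Let's put on the board the ways colour can leave the sample. Oxidation destroys the chromophore, but dye stuck to the powder would also disappear at the filter. We have 0.1 g/L at 55 m²/g, or 5.5 m² of surface per litre. Allowing roughly 1.5 nm² per molecule, a full monolayer holds about 6 µmol/L, against about 42 µmol/L of dye. So adsorption could remove around 15% at full coverage, and adding methanol before filtering should release some of that. To mimic near-complete bleaching we would need several times that capacity. The similar surface areas also make it a poor explanation for a threefold rate difference.

Next we ask whether the reaction continues after sampling. Methanol at half the volume overwhelms sulfate and hydroxyl radicals, and filtration removes the catalyst. Some peroxymonosulfate survives, but its direct reaction with the dye is comparatively slow, and the oxidant-only control indicates its size. With prompt readings, it should barely shift half-lives of minutes.

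Finally, can we read the starting point? After twofold dilution we have about 21 µmol/L, giving an absorbance of roughly 2.2 in a 1 cm cell. That is high for some instruments, so a shorter path or a uniform further dilution may be useful, but it would not reverse the comparison.

We should therefore see two falling curves, with the three-metal composite clearly faster. Assuming roughly first-order decay and normalising to the reading at oxidant addition, it will leave 50% at 5 minutes, 12.5% at 15, about 2% at 30 and essentially nothing at 60. The cobalt–nickel composite will leave about 79%, 50%, 25% and 6% at those times. Log plots will give rate constants near 0.14 and 0.046 per minute, while the oxidant-only curve should fall much less. The curves will faithfully show the threefold difference in decolourisation rate, though they do not measure mineralisation.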